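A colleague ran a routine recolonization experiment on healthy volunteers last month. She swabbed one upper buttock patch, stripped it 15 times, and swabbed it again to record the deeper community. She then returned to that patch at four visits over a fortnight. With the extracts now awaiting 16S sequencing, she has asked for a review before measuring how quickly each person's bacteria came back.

Fifteen strips generally leave buttock skin without detectable bacterial DNA. Her deep reference therefore probably represents contamination and would exaggerate every later distance. Repeated swabbing may also have disturbed regrowth. Because laboratories' findings disagree, she should first compare those extracts with blanks by qPCR and pilot shallower depths. In a repeat, she should sample separate patches at 0, 5 and about 10 strips, using the last as her deep baseline. The opposite buttock should carry four wounds of 15 strips, each swabbed at just one visit.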